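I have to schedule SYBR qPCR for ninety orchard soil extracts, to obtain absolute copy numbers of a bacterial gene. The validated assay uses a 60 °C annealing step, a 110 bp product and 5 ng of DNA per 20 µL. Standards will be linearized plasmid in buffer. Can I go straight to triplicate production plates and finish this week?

The references will be almost pure target and the unknowns mostly other DNA. Such a contrast biases a calibration if it makes the two respond differently. In SYBR assays with products of roughly 350–720 bp it can: DNA-poor standards amplify less efficiently, inflating sample counts, and the answer is about 0.05 ng/µL of carrier throughout the master mix, checked against individual curves.

My product, though, is only 110 bp, and short amplicons gain little from carrier. I'll keep the usual mix. Ninety extracts in triplicate take 270 wells, so four 96-well plates will leave room for standards and blanks on each. I'll book two runs a day for two days.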